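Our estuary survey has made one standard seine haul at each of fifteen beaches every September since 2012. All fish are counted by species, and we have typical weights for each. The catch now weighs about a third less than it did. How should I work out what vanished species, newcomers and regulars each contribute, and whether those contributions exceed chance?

Most people would shuffle fish between years and subtract the result. Because that preserves each year's total, it subtracts real decline too.

Instead, assign each haul's fish randomly to two halves. Calculate the lost, gained and shared biomass components between them, both ways round, as your zero-year point. Recalculate between years using those same halves, keeping effort comparable, and regress each component on elapsed years, including zero. Trends away from that point indicate change.

Schooling can make halves more alike than separate hauls, so try some repeat hauls as a check.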